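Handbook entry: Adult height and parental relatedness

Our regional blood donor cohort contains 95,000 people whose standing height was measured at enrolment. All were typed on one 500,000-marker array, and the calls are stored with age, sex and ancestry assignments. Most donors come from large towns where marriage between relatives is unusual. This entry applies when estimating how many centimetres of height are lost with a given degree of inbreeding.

Measure inbreeding as F_ROH, the share of the genome lying in runs of homozygosity longer than 1.5 Mb.

1. Start from unpruned autosomal calls within each ancestry. Require minor allele frequency of at least 5% and 97% completeness for markers and donors. Avoid imputed files, for which this procedure needs revalidation.
2. Run PLINK `--homozyg` with `--homozyg-kb 1500 --homozyg-snp 50`, and divide total kilobases by 3,000,000. Such runs descend from one ancestral copy, so they expose the rare recessives thought to drive the loss.
3. Model height on F_ROH, age, sex and ten or more principal components, which limit ancestry confounding. Multiply the coefficient by 0.0625 for children of first cousins.
4. Do not substitute F_UNI. Incidental homozygosity at common SNPs dilutes its slope by a factor near var(F_ROH)/var(F_UNI), so double the variance means about half the effect. Outbred donors are the worst case, and recruiting more will not help.
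5. Add F_UNI (`--ibc`) in a second model, because support varies across laboratories. If it takes most of the effect, reconsider, since it can suit traits with common causal variants.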